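A plant breeder would naturally assume that each spot in a pollen image's viability channel is a living grain. Yet some genotypes bear small stained blobs, probably extruded cytoplasm. These join the viable count without joining the total, so viability is reproducibly overstated.

A microbiologist might likewise take each dark patch in a culture for biofilm. But when viruses burst bacteria, even mutants lacking biofilm matrix can form clumps, possibly pushed together by released polymers. Counting these flatters the mutants.

Both programs find real objects and give them the wrong identity.

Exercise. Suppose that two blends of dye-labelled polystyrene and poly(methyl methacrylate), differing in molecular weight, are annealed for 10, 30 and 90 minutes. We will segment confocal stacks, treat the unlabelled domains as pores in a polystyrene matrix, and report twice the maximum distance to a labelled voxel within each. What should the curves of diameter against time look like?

Solution. True diameters should rise. However, the calculation takes every labelled shape for a boundary, so anything labelled inside a domain subdivides it. Polystyrene droplets would correspond to the blobs and clumps, though here the surplus objects make the answer smaller.

A central droplet of diameter d in a spherical pore of diameter D gives (D − d)/2. A 4 µm droplet thus turns 40 µm into 18 µm. One curve could flatten or fall, falsely suggesting arrested growth.

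Coarsening hydrogels can trap matrix this way in a single formulation, and accurate segmentation is no protection. Whether these plastics do so must be checked by inspecting domain interiors, especially at 90 minutes. Pollen blobs and bacterial clumps can be filtered by area, but here the test is connection. Find polystyrene islands wholly surrounded by pore in 3D, reassign them to pore in a duplicate mask, and recalculate. The new values should approach manual wall-to-wall measurements that ignore droplets.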